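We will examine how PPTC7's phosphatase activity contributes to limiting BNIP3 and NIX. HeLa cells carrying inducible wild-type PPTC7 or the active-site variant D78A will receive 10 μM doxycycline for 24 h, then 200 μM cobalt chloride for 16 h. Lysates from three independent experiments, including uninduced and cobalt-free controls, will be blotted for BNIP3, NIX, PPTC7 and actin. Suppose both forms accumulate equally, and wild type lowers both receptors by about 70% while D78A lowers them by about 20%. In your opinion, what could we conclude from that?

Let's start with what a catalytically dead mutant assumes. The approach works best in enzymes where we can remove a reactive group, such as the cysteine of a tyrosine phosphatase, while preserving folding and substrate binding. Does PPTC7 allow that? It is a metal-dependent PPM phosphatase, and D78 helps hold the metals that organise its active site. Removing it can change the pocket as well as stop the chemistry.

That matters because PPTC7 also binds BNIP3 and NIX and promotes their degradation through the SCF-FBXL4 ubiquitin ligase. If binding depends on that pocket, D78A could be a poor adaptor, and weaker binding alone could easily turn a 70% reduction into 20%. Equal accumulation rules out a shortage of protein, but tells us nothing about those contacts. The residual 20% is also hard to assign, since endogenous PPTC7 is still present.

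So we could conclude that induced PPTC7 lowers both receptors under cobalt treatment and that D78 is needed for most of this effect. We could not conclude that dephosphorylation is required, and impaired binding is a strong alternative. To separate them, we would compare receptor and FBXL4 co-immunoprecipitation, then test a variant verified to retain binding but lack activity, ideally in PPTC7-knockout cells.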